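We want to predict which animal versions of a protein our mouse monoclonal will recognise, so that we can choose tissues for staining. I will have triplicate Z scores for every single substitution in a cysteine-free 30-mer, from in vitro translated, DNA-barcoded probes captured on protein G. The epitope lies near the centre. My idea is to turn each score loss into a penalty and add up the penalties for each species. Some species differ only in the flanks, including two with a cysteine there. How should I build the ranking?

Establish which positions matter before assigning penalties. In barcoded peptide scans such as PepSeq, an introduced cysteine can reduce enrichment even far from the epitope. If yours does this, you could reject those two species over a loss that says nothing certain about their intact proteins. Other flanking changes can shift scores widely too, so summing them adds misleading penalties.

First, mark positions as critical only where varied substitutions agree. With a parent well above a Z of 5, a workable rule is that at least 12 of 19 have a mean below 5.

Next, compare cysteine with serine, alanine and wild type at about five distant flanking positions, using your triplicates. If it is consistently lower or higher, remove cysteine scores from both contact calls and penalties, and mark species with cysteine at a critical position as unresolved. If it matches the others, use it normally.

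Finally, rank species by their substitutions at the critical positions. Keep those that differ only in the flanks on your shortlist, and confirm recognition on their proteins.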